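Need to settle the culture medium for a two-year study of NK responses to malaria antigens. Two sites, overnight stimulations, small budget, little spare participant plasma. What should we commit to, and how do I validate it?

I'd commit to RPMI 1640 with glutamine, HEPES and 10% heat-inactivated, low-endotoxin FBS, from one lot shared by both sites. It's affordable, needs no participant plasma and adds no human antibody. Reserve two years' supply plus 30%.

Much of the NK response to malaria antigens depends on antibody, so add that deliberately. Include wells with a single heat-inactivated immune plasma pool, titrated over 1–10%, alongside a malaria-naive pool. If participants' own antibodies matter, 1–2% plasma costs only 2–4 µl per 200 µl well.

To validate, test three FBS lots on five or six donors, both exposed and naive, using your real overnight protocol. Include medium alone, antigen with each pool, IL-12 plus IL-18, and uninfected red cells if you use parasites. Set criteria first, such as viability above 80%, background CD107a below 5% and IFN-γ below 1%, then choose the lot that best separates signal from background.

Next, have both sites run the same three frozen donors on three days, aiming for CVs below about 20–25%. Bank enough of one donor to include in every run.

If FBS gives high background, use one lot of AB serum from malaria-naive donors, screened against your antigens. Serum-free medium such as X-VIVO 15 is better if importing serum is difficult, though responses may differ and it costs more.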